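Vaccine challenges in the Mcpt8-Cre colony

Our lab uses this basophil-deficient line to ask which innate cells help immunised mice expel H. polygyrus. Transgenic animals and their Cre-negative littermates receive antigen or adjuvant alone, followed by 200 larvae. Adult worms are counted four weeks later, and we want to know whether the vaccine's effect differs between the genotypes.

1. Retain all four groups through the final count. Plans for losing a group belong with monocyte or macrophage defects, where larval emergence at days 7–9 can bring fatal bleeding. This line lacks basophils, and that deficiency has no such reported problem.
2. Apply standard welfare checks, as any infection requires them.
3. Confirm basophil loss, and count worms in both lumen and wall so that retained worms are not missed.
4. Test the genotype-by-vaccination interaction, because it directly answers the question. Express protection as 1 − (vaccinated mean / same-genotype control mean).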